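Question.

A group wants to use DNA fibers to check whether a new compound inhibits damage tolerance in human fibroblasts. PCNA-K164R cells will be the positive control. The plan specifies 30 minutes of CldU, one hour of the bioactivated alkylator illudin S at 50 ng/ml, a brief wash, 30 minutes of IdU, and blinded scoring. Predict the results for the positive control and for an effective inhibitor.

Model answer.

The plan allows almost no time between a stimulus that needs processing and the measurement of its effect. An outcome still on its way will then be recorded as missing. Sulfonamide-resistant E. coli illustrate this: they grow so slowly under the drug that plates read at the usual two days suggest no resistance, although colonies appear within a week.

Here IdU reports on forks that are not yet fully impeded. The positive control will show only slight shortening. An effective inhibitor would probably look equally unimpressive, and might be abandoned.

The replication defect from illudin S emerges over hours after the drug is withdrawn, probably because activation takes time. The group should take its CldU baseline before treatment, then leave three hours without illudin S or label before IdU, maintaining the inhibitor. It should give up contiguous tracks and use median IdU/CldU lengths, with vehicle and inhibitor-only controls on the same schedule.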